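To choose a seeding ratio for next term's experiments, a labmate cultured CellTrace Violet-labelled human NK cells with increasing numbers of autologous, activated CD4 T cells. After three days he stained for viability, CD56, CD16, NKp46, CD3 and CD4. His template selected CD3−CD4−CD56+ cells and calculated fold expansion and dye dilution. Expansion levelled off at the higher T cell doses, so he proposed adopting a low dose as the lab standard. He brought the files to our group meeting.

Counts like his are produced after NK cells have repeatedly touched T cells, which can leave CD3 on their surface along with weak CD4 staining. His template deletes those cells. If higher doses mean more contact, the plateau could come from the gate, and the division profiles may omit the best-helped cells.

He can settle this from the existing files. Starting with tightly gated live singlets, he should select violet-positive events, including divided generations, and confirm NK markers. He should view CD3 and CD4 last, removing only events that match the brightness of that well's T cells. An NK-only threshold would be too severe.

He should then recalculate expansion at every dose as the inclusive count divided by the number seeded, and tabulate 1 − (strict count/inclusive count) for each donor and dose. A loss that rises with dose would have flattened his curve. The effect is not widely documented, so he should repeat a high-dose well, disperse it with EDTA and confirm microscopically that sorted dim events are single cells before fixing the ratio.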